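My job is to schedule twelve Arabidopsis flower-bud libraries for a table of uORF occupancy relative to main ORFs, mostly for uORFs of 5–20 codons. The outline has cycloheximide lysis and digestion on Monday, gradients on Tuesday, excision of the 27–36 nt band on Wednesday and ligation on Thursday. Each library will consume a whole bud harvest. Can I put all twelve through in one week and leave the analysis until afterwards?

Wednesday is an irreversible sorting step, and it comes before I have seen what is being sorted. Discarding material is harmless to a ratio when both sides give up the same proportion. Otherwise it builds in an error that the retained material cannot reveal.

What goes in the bin here includes footprints of about 21–25 nt, interpreted as ribosomes waiting with an empty A-site. They turn up even with cycloheximide and can be enriched near starts. Enrichment at stops and in leaders is less secure, coming from one lab. Such tiny uORFs probably give up more than their main ORFs do, so my table would understate them, and I would have no buds left to repeat it.

I can't look up the size of the error, because reports conflict and the short share varies between labs for unknown reasons. It may be small. I'll change Wednesday's cut to about 20–38 nt for all twelve, which lets the bench work stay in one week. After sequencing, I'll reserve time to define the two classes from their ends around stop codons and confirm short-read periodicity. I'll normalize each class separately to see where short reads concentrate, and only then fill in the table, with short, long and combined per-codon densities side by side.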